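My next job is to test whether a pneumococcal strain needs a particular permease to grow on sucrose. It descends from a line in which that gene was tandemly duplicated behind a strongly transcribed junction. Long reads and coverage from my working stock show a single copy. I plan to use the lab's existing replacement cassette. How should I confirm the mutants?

I'll verify the replacement by PCR across both cassette boundaries and confirm that the permease sequence is gone, using the parent as a control.

With two copies, I would need to establish which one was hit, since at pneumococcal patA every transformant can carry a first-copy insertion and retain the phenotype. My stock has only one copy, so that ambiguity cannot arise. An ordinary verified knockout is enough. I'll purify a few independent mutants and compare their growth on sucrose with the parent's.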